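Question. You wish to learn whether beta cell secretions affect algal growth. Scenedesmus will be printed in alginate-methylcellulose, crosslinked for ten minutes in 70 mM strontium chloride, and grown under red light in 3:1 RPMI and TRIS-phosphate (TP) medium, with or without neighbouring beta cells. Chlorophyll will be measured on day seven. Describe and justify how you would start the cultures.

Model answer. Both groups must pass from a gelling bath into a largely foreign medium. When a shared preparation step causes delayed death, it can erase a treatment difference without being noticed at setup.

Here, Scenedesmus placed directly into the RPMI blend after strontium can die over several days. Chlorophyll would be low in both groups, inviting the unsupported conclusion that the secretions do nothing.

The loss is prevented by five minutes in TP between bath and blend. Its mechanism is unknown, so a buffer wash cannot be assumed equivalent, and a quick rinse gives little protection. I would prepare TP with 0.75 g/L sodium nitrate replacing ammonium chloride, for the beta cells' sake. On removing the strontium, I would immediately immerse every construct in both groups, time five minutes, and only then change to the experimental medium.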